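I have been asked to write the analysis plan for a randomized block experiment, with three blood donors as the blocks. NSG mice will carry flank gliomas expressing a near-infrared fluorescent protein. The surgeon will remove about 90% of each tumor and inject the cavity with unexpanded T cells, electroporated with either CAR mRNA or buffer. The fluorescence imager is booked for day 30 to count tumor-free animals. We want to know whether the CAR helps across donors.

What will my buffer controls look like on day 30? Probably cured. Unexpanded human T cells placed on so small a remnant can clear roughly 80–100% of tumors without a CAR. Neither blocking nor a different imager creates room above that ceiling.

I need to measure while the mRNA is working, since control regression tends to begin around day 8. I'll book a postoperative scan, apply a fixed residual-signal cutoff, and rescan on days 2, 4, 6 and 8. My primary outcome will be change in log fluorescence, CAR versus mock within donor. Remission becomes secondary. I'll add saline and irrelevant-CAR arms and require early separation from both T cell controls.

These expectations rest on little evidence, so I'll pilot each donor for CAR duration, mock regression onset and the standard deviation σ of the change, checking that fluorescence detects the remnant. Then I'll fix the window and use 16(σ/Δ)² + 1 mice per arm for a difference Δ.

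I'll also propose five days of expansion, which may reduce background cures and graft-versus-host disease. The early window is established only for two doses of expanded cells, so ours needs verifying.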